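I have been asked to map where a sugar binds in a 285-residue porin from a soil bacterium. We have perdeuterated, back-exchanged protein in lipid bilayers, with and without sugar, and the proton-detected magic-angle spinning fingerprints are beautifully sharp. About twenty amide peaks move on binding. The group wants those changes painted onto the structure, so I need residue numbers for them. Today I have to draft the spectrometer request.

The map will be only as complete as my assignment. My reflex is to request the six standard 3D spectra that match CA, CO and CB shifts, but at this size automation might place only a quarter of the sequence. Carbons are grouped through their amide peak, so overlapping amides probably confuse the links even when lines are sharp.

I will therefore request time for the six plus one complete extra pair now. After (H)CANH, short trials will show what I can afford. With enough signal, I will take 4D (H)COCANH and (H)(CO)CACONH, which link residues through CO and CA together. Otherwise I will try 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect neighboring nitrogens.

Either pair might double coverage, with little gained from further spectra. That expectation rests on thin evidence, so I will rerun FLYA on subsets of my peak lists and turn to manual extension when coverage levels off. Before coloring the structure, I will verify every stretch in the spectra and mark unassigned residues as unknown.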